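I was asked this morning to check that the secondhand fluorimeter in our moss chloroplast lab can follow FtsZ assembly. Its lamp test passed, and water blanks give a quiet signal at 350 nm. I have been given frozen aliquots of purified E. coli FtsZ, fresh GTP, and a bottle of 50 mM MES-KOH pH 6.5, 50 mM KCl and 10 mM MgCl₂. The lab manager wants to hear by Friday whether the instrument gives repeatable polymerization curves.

I will run the protein in the supplied MES buffer, because an instrument check needs a reaction whose behavior is already familiar. That pH would worry me with recombinant Physcomitrella FtsZ1-2 or FtsZ2-1, which aggregate in acidic and neutral solutions and call for glycine at pH 10. These aliquots are E. coli FtsZ, which polymerizes well at pH 6.5.

After thawing and spinning an aliquot, I will dilute it to 12 µM and let it reach 30 °C in the cuvette. With both monochromators at 350 nm, I will collect two minutes of baseline, mix in GTP to 1 mM, and keep recording. I expect a quick rise, a plateau, and a fall as the GTP runs out. A matching sample given GDP should stay near baseline.

Three fresh reactions at identical settings will let me compare plateau heights and noise. If the detector saturates, I will narrow the slits and repeat. If the curves agree and the control is flat, I can sign off the instrument.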